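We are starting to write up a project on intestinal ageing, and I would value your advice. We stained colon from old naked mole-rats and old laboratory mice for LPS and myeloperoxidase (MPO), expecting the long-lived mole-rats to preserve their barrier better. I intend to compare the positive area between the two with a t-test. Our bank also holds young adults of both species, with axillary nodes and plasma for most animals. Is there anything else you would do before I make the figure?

Bring in the young adults first, because your t-test would mix the effect of age with whatever normally separates the species. Local LPS and MPO reflect retention and resident cells in addition to leakage. Among primates, a healthy African green monkey with a sound epithelium can stain as heavily as a rhesus with chronic SIV. That does not tell us what mole-rats do, so you need to find out.

1. Build a baseline for colon and node from healthy young adults of each species. Stain young and old in the same run, with a known damaged sample, such as mouse colitis tissue, as a positive control. Confirm that the antibodies work in mole-rats.
2. Score LPS-core and MPO as 100 × positive area / tissue area, taking each animal's mean over roughly 9–12 fields at 200×.
3. Estimate the old minus young difference within each species, with its uncertainty. A model containing species, age and their interaction tests whether the changes differ.
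4. Stain for claudin-3 and follow three or four stitched runs of epithelium at 100×. Record 100 × damaged length / total length.
5. Apply a second microbial antibody, such as polyclonal anti-E. coli, to neighbouring sections.
6. Examine the axillary nodes with both microbial antibodies for evidence of escape from the gut.
7. See whether plasma LPS, soluble CD14 and intestinal fatty acid-binding protein agree with the histology in the same individuals.

A species whose staining climbs with age, whose epithelium develops gaps and whose nodes collect microbial products has a failing barrier. One with heavy but unchanging staining, no gaps and clear nodes is containing that material, even if its colon is the darker of the two.

Build the figure around the change with age, epithelial continuity and node staining. Mention that diet and microbiota could contribute to any difference between the young animals.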